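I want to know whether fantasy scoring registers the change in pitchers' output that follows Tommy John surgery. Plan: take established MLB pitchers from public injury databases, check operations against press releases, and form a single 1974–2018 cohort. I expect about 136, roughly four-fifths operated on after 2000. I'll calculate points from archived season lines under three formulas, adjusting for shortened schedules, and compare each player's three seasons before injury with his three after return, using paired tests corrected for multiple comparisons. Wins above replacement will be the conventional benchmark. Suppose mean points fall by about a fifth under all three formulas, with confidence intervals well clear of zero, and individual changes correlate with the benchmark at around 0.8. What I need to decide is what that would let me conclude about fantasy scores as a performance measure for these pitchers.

The obvious reading is that fantasy scoring registers the change. Points fall by about a fifth, the intervals exclude zero, and the result does not depend on the formula. A correlation of 0.8 means that changes in points share roughly two-thirds of their variance with changes in wins above replacement (WAR), so the pitchers who lose most on one measure generally lose most on the other.

What could undo this? The strongest candidate is that the fall may have little to do with the operation. The pitchers are several years older on return, and established players are selected partly for good seasons, so some decline would be expected anyway. That would matter if I were estimating the effect of surgery. I am asking whether a score detects a change in output, and a decline from aging is still a decline that a good score should detect.

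Both measures also accumulate with innings, which probably supplies a good part of their correlation. However, workload is part of a pitcher's seasonal contribution, and the benchmark includes it deliberately. It would mislead only if I claimed to be measuring quality per inning.

Finally, the cohort spans very different scoring eras, and WAR adjusts for league conditions while raw points do not. But each pitcher is compared with himself only a few years later, so most of the difference between eras cancels. If the remaining drift dominated the changes in points, they would not track WAR this closely.

The obvious reading holds. For established pitchers who returned, mostly after operations since 2000, I could conclude that fantasy scores register the fall in seasonal output following Tommy John surgery and agree well with the conventional benchmark. They are a useful summary of that change, although a correlation of 0.8 does not make them interchangeable with WAR for an individual player.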